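Near-normal RNA staining and normal behaviour seem to show that a mouse brain region has escaped a receptor deletion. Yet many of its neurons may lack receptor currents. Stained cells probably mask their neighbours, and the remainder may suffice for behaviour. Single-cell recordings reveal the loss.

A bacterial signalling enzyme can mislead similarly. A severely weakened mutant still drives a full reporter response in cells, and its defect appears when the purified enzyme's rate is measured. In each case, a remnant can pass for the whole.

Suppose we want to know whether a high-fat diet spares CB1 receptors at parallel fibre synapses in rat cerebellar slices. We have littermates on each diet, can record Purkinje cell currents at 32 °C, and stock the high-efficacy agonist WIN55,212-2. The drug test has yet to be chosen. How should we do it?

The convenient drug is a very strong activator, read through a downstream response. Wherever a fraction of the machinery can produce full output, losses are understated.

| Part | Mouse | Bacterium | Slice |
|---|---|---|---|
| What may fall | Receptor-bearing cells | Enzyme rate | CB1 function |
| Forgiving test | Stain, behaviour | Reporter | WIN |
| Stricter test | Single cells | Purified enzyme | Weaker agonists |

WIN alone might thus clear the diet wrongly. In hippocampal cultures, its maximum and even its EC50 can hold steady despite near loss of endocannabinoid signalling, probably owing in part to spare receptors. Findings vary between laboratories, and in cerebellum this is only a suspicion to test.

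Run the endogenous agonist 2-AG and the partial agonist THC alongside WIN in both groups, stimulating at 0.1 Hz. Start from the culture ranges, 0.1–10 µM and 0.01–1 µM respectively, and adjust for slices until the curves plateau. Call the receptors spared only if all three agonists retain their potency and maximum.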